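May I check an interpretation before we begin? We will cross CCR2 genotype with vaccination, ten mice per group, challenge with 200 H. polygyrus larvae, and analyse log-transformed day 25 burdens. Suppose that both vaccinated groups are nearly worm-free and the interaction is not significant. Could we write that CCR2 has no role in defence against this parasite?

Your test sees only animals that are alive at the end. A gene needed to withstand damage can be invisible to such a test, because the individuals that reveal its importance leave the dataset early.

The ones at risk are your unvaccinated knockouts. Unlike vaccinated knockouts, they can die with intestinal bleeding as larvae emerge on days 7–9. The cause is unresolved and the frequency uncertain. With few left, your interaction test would have little power, and you might dismiss a gene that keeps infected mice alive.

Provided that wild-type controls stay infected, you could say that CCR2 is dispensable for vaccine-induced clearance, though other macrophages might still contribute. Base that on the difference between the vaccinated groups and its confidence interval. Record survival as a separate outcome, under agreed humane endpoints. Pilot a few unvaccinated knockouts, sample them with comparators on days 5–6 if deaths occur, and test the interaction only if all four groups finish largely intact.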